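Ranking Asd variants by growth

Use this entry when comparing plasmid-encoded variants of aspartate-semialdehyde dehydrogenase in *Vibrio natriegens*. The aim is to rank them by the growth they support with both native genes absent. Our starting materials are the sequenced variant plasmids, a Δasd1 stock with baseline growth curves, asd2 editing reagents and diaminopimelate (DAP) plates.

1. Introduce a curable, constitutive asd1 helper that the editing reagents cannot target. Do this first, because DAP plates probably cannot sustain an uncomplemented double mutant, possibly owing to inadequate import.
2. Delete asd2 and sequence the locus, since residual activity would conceal differences between variants. Evidence against DAP rescue is limited, so also attempt an empty-vector edit on DAP.
3. Add each compatible variant plasmid before curing the helper, so that cells never rely on feeding.
4. Rank growth only after confirming helper loss. An unlosable helper suggests an inadequate variant, provided curing works with wild-type Asd.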